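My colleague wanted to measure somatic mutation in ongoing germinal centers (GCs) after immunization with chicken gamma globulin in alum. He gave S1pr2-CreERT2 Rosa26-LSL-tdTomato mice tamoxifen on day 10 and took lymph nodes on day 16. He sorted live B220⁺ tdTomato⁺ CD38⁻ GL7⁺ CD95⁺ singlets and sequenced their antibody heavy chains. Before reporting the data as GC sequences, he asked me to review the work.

His assignment is sound. This driver causes trouble when its label is used to infer where CD38⁺ GL7⁻ memory cells came from. It also tags activated B cells that turn into memory outside GCs, both early and late in the response, so perhaps half of tagged memory has no GC history. Resolving that mixture requires a reporter of cell division. Keeping only switched cells sacrifices true GC descendants, and selecting antigen binders may concentrate the others. Reports on this mixture vary, and anyone sorting memory should test for it in their own system.

My colleague, however, collected CD38⁻ GL7⁺ CD95⁺ cells. Their phenotype identifies them as current GC cells, and memory cells of either origin fall outside his gate. A division reporter would add nothing to this question.

He should make the routine check of sort purity, align the reads to germline V genes, count mutations per sequence, and summarize by mouse. He can then report the results as mutation loads in labeled day 16 GC B cells.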